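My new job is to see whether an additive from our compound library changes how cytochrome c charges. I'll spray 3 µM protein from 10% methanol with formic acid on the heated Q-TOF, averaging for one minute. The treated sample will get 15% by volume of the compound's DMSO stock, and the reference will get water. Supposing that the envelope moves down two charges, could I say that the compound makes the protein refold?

My two samples would differ in both the substance of interest and the liquid that delivers it. A delivery liquid can have effects of its own, and those can vary with concentration in unexpected ways. So I could credit the compound with a shift that comes entirely from DMSO.

It's tempting to argue that an involatile solvent could only raise charge, making any fall more impressive. That argument fails. Roughly 5–15% DMSO can itself lower charge in heated electrospray, even with acid-unfolded protein, and two to three charges near 15% is just the size I'm imagining. It probably acts by compaction, but charge alone wouldn't establish that, for solvent or compound.

Since other groups get varying results, I'll check with a third sample containing 15% DMSO and no compound. I'll record whole envelopes at identical source settings and compare Σ(zI)/ΣI, the intensity-weighted average charge. I'll pick any monitored states from that vehicle spectrum, and attribute to the compound only a shift beyond it.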